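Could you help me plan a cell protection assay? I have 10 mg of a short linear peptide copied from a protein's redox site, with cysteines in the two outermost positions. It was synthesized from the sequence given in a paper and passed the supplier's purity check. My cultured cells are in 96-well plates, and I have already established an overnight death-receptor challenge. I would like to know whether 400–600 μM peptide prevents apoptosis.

The usual approach is to match the sequence, borrow the published dose and look for rescue. Its flaw is that the sequence may conceal different terminal chemistry. Authors often shorten a capped peptide to its letters, and manufacturers leave the ends free unless told otherwise. For a peptide like yours, the capped form can protect while the uncapped form severely damages cells.

1. Identify your material before using any. Compare its certificate with the paper's methods, reading H- and -OH as free ends and Ac- and -NH2 as caps.

2. If the ends are free, buy an N-acetylated, C-amidated batch and cap the controls too. Until you show otherwise, expect your current batch to push viability well below untreated levels at your proposed doses.

3. Expose unchallenged cells to approximately 10–600 μM overnight, in your assay medium and at your assay density. Express viability as 100 × (treated − blank)/(untreated − blank), and proceed only with concentrations leaving about 90% or more. Test both forms if you can, since the toxicity is thinly documented and its threshold and mechanism are unknown. Catalase can show whether peroxide explains any loss.

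4. Pretreat capped peptide with dithiothreitol for 30 minutes at 37°C. Each disulfide requires at least one dithiothreitol. Choose the amount by measuring free thiols with Ellman's reagent, allowing for reductant background, and keep carryover identical throughout the controls.

5. Apply the peptide at the moment you start the challenge. Run a cysteine-to-serine analog for thiol dependence, without treating it as a safety control.

6. Read ATP as well as membrane integrity. Less dead-cell staining without preserved ATP may mean only slower death.

Retitrate whenever you change models, because some respond at tens of micromolar and others gain little protection. The toxicity warning has not been established for whole proteins, cyclic peptides or those with only internal cysteines.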